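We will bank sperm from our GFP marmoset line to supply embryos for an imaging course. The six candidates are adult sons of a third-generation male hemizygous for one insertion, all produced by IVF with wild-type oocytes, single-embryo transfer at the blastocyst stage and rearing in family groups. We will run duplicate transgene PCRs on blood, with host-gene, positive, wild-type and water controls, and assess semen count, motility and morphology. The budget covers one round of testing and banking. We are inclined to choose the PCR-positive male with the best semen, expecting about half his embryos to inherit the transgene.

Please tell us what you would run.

My first hesitation was over using blood. Marmoset littermates commonly exchange blood-forming cells through fused placentas, so a nontransgenic male can test positive on cells from a transgenic twin. Duplicate PCRs would agree, every control would pass, and you could bank the wrong animal. However, your males came from single-embryo transfers, so they should have had no genetically different twin in the womb. A rare split embryo would share their genotype, and family rearing does not exchange blood stem cells. I see no reason to pay for genotyping a second tissue.

Mosaicism could also give positive blood with few transgenic sperm, but that is chiefly a founder's problem. These sons inherited the insertion at fertilization, so a carrier should be hemizygous throughout, including his germ line. With only one insertion, there are no separate copies to segregate and complicate the expected half. Reagent contamination or nonspecific amplification should show in your water and wild-type controls, while the host-gene and positive controls distinguish a failed reaction from a true negative.

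Some uncertainty remains. Good fresh semen does not guarantee good recovery after thawing, although it is a sensible basis for choosing. PCR establishes inheritance without measuring brightness, but nothing you describe suggests silencing in this established line. You can expect about three carriers among the six, with a one in 64 chance of none, and small batches of embryos will scatter noticeably around half. None of this makes a different selection procedure a better use of your single round.

I would run exactly what you propose: the controlled duplicate blood PCRs and the semen assessment. Then bank sperm from the positive male with the best semen.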